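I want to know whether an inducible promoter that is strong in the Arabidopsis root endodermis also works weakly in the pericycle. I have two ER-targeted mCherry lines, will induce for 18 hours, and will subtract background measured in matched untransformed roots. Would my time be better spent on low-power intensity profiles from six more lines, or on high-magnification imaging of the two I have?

Most people would worry about autofluorescence, but your untransformed roots cover that. What concerns me is that a persistent marker is standing in for the thing that produced it. Markers can become separated from their sources and inflate the count, however often you repeat it. In drug-damaged inner-ear cultures, a sensory cell's surface bundle can be scored as a survivor when the body underneath has gone.

A red pericycle cell could likewise be a marker with no transcription behind it, although here the marker would have travelled. Six more lines could all agree on activity that isn't there.

Choose the closer imaging. The same construct that fills the ER can also yield free mCherry, small enough to slip through plasmodesmata and imitate weak expression next door. Set your exposure on the pericycle and collect thin optical slices through its nuclei. Call a cell expressing only if it has the endodermis's pattern of ER strands encircling a dark nucleus. If it shows only nuclear and cytoplasmic red, it has probably received the protein.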